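Seeing fewer cells beneath a porous membrane, a hasty reader concludes that a drug has slowed their migration through it. Yet in long assays, cells can cross and then drop into the well, and a drug that weakens their grip increases that loss. The general difficulty is that the event of interest can be followed by disappearance from the place where it is counted.

**Worked case.**

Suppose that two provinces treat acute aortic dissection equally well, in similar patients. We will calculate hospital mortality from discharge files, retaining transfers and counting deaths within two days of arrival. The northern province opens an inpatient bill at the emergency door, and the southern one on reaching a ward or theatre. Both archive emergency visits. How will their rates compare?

The southern discharge file, like the membrane, holds only some of those who had the event. A patient who dies in the emergency room ends up in the visit archive, as a fallen cell ends up in the well. The south will probably seem better, especially with such short follow-up, when the earliest deaths weigh heavily. The evidence comes from infarction, so for dissection this remains a prediction to test.

Billing can penalise the province that records deaths more fully. Search the southern archive for deaths without admission that have dissection as the first diagnosis. If there are E of these, replace deaths over cases, D/N, with (D + E)/(N + E). Fallen cells are simply added to a total, but these patients belong on both sides of a fraction. Leave out onward transfers, who should already appear elsewhere. Should the archive prove unusable, remove all same-day deaths and survivors in both provinces, accepting that this discards part of the early mortality you wanted to study.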